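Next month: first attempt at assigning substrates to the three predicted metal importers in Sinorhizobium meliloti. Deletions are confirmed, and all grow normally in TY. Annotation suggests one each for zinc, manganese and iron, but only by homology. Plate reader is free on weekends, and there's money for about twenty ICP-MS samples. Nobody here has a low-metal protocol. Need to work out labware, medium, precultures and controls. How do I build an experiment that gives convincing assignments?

I'll base each assignment on a growth defect under limitation, selective rescue, reduced cellular metal and complementation. Normal growth in TY is expected because it is metal-rich.

- For labware, I'll use new polypropylene, soaking reusable plastic overnight in 10% nitric acid and rinsing with ultrapure water.
- My medium will be MOPS minimal with succinate and biotin. I'll Chelex-treat the buffer, carbon, nitrogen and phosphate stocks, then add high-purity magnesium, calcium and trace metals, including cobalt, omitting zinc, manganese or iron in turn.
- Precultures get two washes and two low-metal passages to drain stores, then start at OD600 0.02.
- I'll run all four strains at 30 °C for 48 to 60 hours on three weekends, with replete controls, blanks and separate add-backs of each metal at 1 to 10 µM.

The first weekend should be an extra pilot. If omission does nothing, I'll titrate EDTA, or dipyridyl for iron, relying on add-backs for specificity. Redundancy may require double mutants, especially for iron.

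ICP-MS comes last: four strains in biological quadruplicate in one mildly limiting medium, plus two digestion blanks and two medium samples. Each reports all three metals. I'll wash pellets with EDTA, then metal-free buffer, and normalize to protein.

Complementation constructs take longest, so I'll start those now.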